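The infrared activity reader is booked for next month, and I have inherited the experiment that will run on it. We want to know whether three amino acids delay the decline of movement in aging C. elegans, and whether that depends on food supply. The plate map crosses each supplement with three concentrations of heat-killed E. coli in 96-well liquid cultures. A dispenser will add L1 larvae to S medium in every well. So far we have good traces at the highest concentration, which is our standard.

The reader reports movement without telling me what stage is moving. That matters because killed food that is just sufficient for growth can cause dauer arrest when merely halved. Dauers often lie still and survive a long time, so their traces could be mistaken for altered aging. The wide margin familiar from live bacteria, around thirtyfold, cannot be assumed.

Since we are asking about adult decline, I will load the plates with adults that all grew up on our standard ration. My order of work is as follows.

1. I will settle on one heating temperature and duration, one storage routine and fixed worm densities, as any of these may alter how much food is enough.
2. I will rear the larvae in bulk, wash them as young adults and dispense them into the different rations. Rearing on live bacteria would require a carryover check.
3. Should the team insist on larval restriction, I will first run a plate with this batch at 200, 100, 75, 50 and 25 percent, plus equivalent live-food wells to show what heating contributes.
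4. I will inspect that plate under the microscope daily for about a week, logging the proportion of adults. Where larvae are slender, dark and not pumping, survival of a sample in 1 percent SDS will confirm dauers.
5. I will finalize the map and dates using only levels where almost all animals mature, since rare escapers are a selected group. Otherwise I will use milder dilutions, a richer baseline or adult-only restriction.
6. I will verify adulthood in all conditions before recording, and test again whenever the food batch changes.

Switching to live food would create another problem, because the bacteria could metabolize our amino acids. The twofold threshold is poorly established, so the pilot plate is how I would learn where ours lies.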